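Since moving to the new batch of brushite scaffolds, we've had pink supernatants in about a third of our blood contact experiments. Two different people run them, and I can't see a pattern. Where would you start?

I'd start with residual acid in the new batch. Brushite cements can retain unreacted monocalcium phosphate or phosphoric acid, and uneven conversion or washing would explain why only some lyse cells. Soak about ten new scaffolds individually in saline at your usual ratio, time and temperature, and compare their pH with old stock if you have any. If some are clearly more acidic, wash in repeated changes of PBS until the pH holds near 7.4, and check the batch's mixing and curing records.

If the pH is fine, consider these next:

- Loose particles can damage membranes. Look for cloudy soak liquid or crumbling edges, and rinse until clear.
- The blood or handling may be responsible, especially if controls without scaffolds are also pink. Tabulate past runs by operator, donor and blood age, then standardize washing and mixing. Check contact time too, since a dissolving ceramic keeps altering the medium and lysis may show only in longer runs.
- Soluble residues, such as setting salts or sterilizing ethanol, may remain. Longer rinsing should remove them.

The most informative single experiment is to have both people test old, new and thoroughly washed new scaffolds on the same blood for the same time, with buffer and total lysis controls. Use at least six of each, since the fault is intermittent, and measure at 540 nm, because even slight hemolysis looks pink. If washed scaffolds still fail, check phase composition by XRD and replace the batch.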